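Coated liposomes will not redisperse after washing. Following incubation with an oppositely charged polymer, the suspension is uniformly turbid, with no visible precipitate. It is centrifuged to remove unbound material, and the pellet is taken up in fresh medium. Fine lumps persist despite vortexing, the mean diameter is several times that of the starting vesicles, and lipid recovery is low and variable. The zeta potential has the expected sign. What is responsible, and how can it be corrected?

The centrifugation is most likely responsible. Pelleting presses the vesicles together, allowing polymer chains to bridge neighboring surfaces almost irreversibly. The lumps keep the expected charge, while lipid is lost on the tube and as unsedimented vesicles.

Confirm this by sizing a sample before the spin, since uniform turbidity can hide aggregates. If it is near the starting size, replace pelleting with dialysis through a membrane that passes the polymer (often 300 to 1,000 kDa), size exclusion chromatography for small samples, or tangential flow filtration for large ones. Run polymer alone first to check that it is removed. If centrifugation is unavoidable, use the lowest effective force, collect onto a dense sucrose or iodixanol cushion, and recover the band gently.

If the particles are already large before spinning, the coating itself is causing bridging. Try adding dilute liposomes in one quick injection to excess, well-stirred polymer, so that they all reverse charge together. Use a ratio on the zeta potential plateau, and test both lower and higher polymer concentrations if they stay large. If they grow only when an unspun sample is diluted in the fresh medium, match its pH and ionic strength to the coating buffer. Chitosan, for example, loses solubility above about pH 6.5.

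Assay lipid in each fraction to locate any remaining loss. Where a little free polymer is tolerable, use the lowest ratio that coats stably and omit washing.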